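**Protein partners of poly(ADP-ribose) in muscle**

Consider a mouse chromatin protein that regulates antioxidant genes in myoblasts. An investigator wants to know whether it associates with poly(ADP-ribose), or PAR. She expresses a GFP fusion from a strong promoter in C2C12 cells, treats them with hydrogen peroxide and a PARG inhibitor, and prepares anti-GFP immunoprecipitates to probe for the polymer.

Reading an empty lane as "no association" could be wrong. An overexpressed stress response protein can suppress PAR formation, as CHD6 does in human cells, and PARG inhibition protects only polymer already made. Other proteins need testing, so first compare total PAR in fusion and GFP-only cells, with and without peroxide, keeping PARG inhibited. If induction survives, immunoprecipitate. If it collapses, incubate extract from untreated cells with biotin-PAR on streptavidin beads and blot for GFP. Association means recovery on PAR beads but not biotin-only beads, with a known binder captured and GFP alone left behind.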